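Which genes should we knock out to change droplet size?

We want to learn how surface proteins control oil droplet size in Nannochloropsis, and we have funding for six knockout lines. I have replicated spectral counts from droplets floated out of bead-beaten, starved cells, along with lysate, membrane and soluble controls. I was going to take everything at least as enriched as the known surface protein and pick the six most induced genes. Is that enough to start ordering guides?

Rebuild the shortlist first, or you may knock out contaminants and miss the coat. Real surface proteins can show no enrichment in crude isolates, so your marker's ratio cannot define a threshold or prove failure. If it is abundant and stained droplets are intact, carry on.

Rank reproducible proteins by count per residue, expressed as a fraction of the sample's total and averaged across droplet replicates. Remove obvious contaminants. High rank is qualification enough, whatever the induction or anchor prediction. Since evidence for this rule is limited, check tagged leaders against a lipid stain before ordering guides.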